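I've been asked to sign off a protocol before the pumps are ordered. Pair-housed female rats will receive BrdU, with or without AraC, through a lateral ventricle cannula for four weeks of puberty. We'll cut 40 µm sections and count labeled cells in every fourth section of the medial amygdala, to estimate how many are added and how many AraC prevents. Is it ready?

I notice that we dose centrally and count well off to the side. Anything cleared while it seeps through tissue fades with distance, so a blank region may simply be an unexposed one.

Our marker and inhibitor share that journey. Nearly empty control sections would make me underestimate cell addition, and leave nothing against which to measure suppression.

It isn't ready. The evidence is only qualitative, but in rats these ventricular infusions mainly affect periventricular progenitors and seem to miss the medial amygdala even over four weeks, probably through clearance. I'll move BrdU to daily intraperitoneal injections in both groups, choosing the lowest dose within the customary 50–200 mg/kg that counts reliably and spares growth. Those counts will be relative. I'll also require an AraC-versus-vehicle pilot, with a periventricular positive control, and approve the suppression arm only if both regions show knockdown.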